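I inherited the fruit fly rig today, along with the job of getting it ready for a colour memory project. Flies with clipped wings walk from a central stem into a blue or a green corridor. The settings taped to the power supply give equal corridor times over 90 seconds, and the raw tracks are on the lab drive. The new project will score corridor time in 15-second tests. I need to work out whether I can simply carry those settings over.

Each corridor total comes from two things a fly does: it walks in, and it stays a while. Leaving switching aside, time is the entry fraction multiplied by the mean stay. If blue holds flies longer, whoever equalised the totals probably dimmed blue until most flies went green first. Blue would catch up late, and my short test would mostly see green's head start. Repeating the 90-second check would only reproduce the cancellation.

So my main decision is to calibrate on corridor time over 15 seconds. I can get an early look by cutting the old tracks at that point and counting first entries separately.

Then I'll run each colour alone and count what fraction of entering flies come back out. If those fractions differ, I should expect time and first choice to disagree. I won't rely on speed of entry, since a light approached quickly on its own can still lose in a pair.

Next I need both colours at several intensity ratios. I'll compute (blue time − green time)/(blue time + green time) and the fraction going blue first, then fit each against log ratio. My setting is where the time index crosses zero. I'll also note where first entry crosses 0.5.

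Fresh flies must confirm it. I'm fixing the margin now: the index's whole confidence interval must fall within ±0.15. I'll plot occupancy second by second too, because curves that part and then cross would expose biases hidden in the average.

What if the two balance points are far apart? More knob turning would probably swap one bias for the other. I'd try another pair, or compare trained flies with control first choices and time courses instead of 50:50. Either way, controls get the same light exposure, since merely seeing a colour can change preference.

The staying explanation isn't proven, and my flies may balance on both measures. The plots will tell me.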